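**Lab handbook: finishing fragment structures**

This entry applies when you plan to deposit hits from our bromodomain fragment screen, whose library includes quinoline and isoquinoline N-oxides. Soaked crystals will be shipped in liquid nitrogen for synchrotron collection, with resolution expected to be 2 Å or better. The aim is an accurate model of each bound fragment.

Each map shows a fragment after storage, soaking and irradiation, so it may differ from the catalog entry. In *Bacillus anthracis* IMP dehydrogenase, a quinoline N-oxide appears with its oxygen on a ring carbon, which is reason to check our N-oxides too.

1. Calculate a difference map before fitting, with pocket waters deleted, because a water can conceal the oxygen peak. For fragments already fitted, use a simulated-annealing omit map to reduce bias.
2. Establish the ring's orientation from shape and substituents, because a flip can mimic a moved oxygen.
3. Find the oxygen peak, because it identifies the isomer. A peak adjoining nitrogen supports the N-oxide, and one 1.2–1.4 Å from an adjacent carbon indicates migration.
4. For suspected migration, refine both isomers identically under their own restraints. Compare local residual peaks, oxygen B-factors and hydrogen bonding, because R-free is too insensitive.
5. Retain the catalog compound with a caveat when density is ambiguous, because a missing peak proves nothing.
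6. Otherwise deposit the isomer the map favors. Always name both the soaked and the modeled compound, so that users can see any difference.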